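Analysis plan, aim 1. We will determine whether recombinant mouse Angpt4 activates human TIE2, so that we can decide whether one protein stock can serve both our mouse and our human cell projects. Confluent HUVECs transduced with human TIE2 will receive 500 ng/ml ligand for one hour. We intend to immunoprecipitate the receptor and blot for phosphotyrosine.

The primary outcome will be phosphorylation at cell-cell junctions, because mouse Angpt4 measurably activates TIE2 there despite blotting weakly in these cells. We will stain Angpt4-treated, ANGPT1-treated and unstimulated monolayers for phospho-Tyr992 and total TIE2. On confocal images, we will outline a few hundred junctions per condition, choosing cells randomly across repeat experiments, and divide phosphorylated by total signal in each outline. ANGPT1 must raise this ratio for the assay to count. If Angpt4 also raises it above the unstimulated level, we will conclude that it activates human TIE2, however faint its band.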